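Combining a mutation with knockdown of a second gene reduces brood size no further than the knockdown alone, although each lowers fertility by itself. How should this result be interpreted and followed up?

The likeliest interpretation is that both genes act in the same pathway, with knockdown already removing the contribution of the mutated gene. This alone doesn't establish their order or a direct interaction. I'd follow up as follows.

1. Check that you could have detected independent effects. If the mutant gives 70% of the control brood and knockdown gives 40%, independence predicts 28%. Count full broods from 15 to 20 animals in all four groups, repeat three times and test the interaction in a negative binomial model. A confidence interval covering both outcomes is inconclusive.
2. Rule out a floor effect. If knockdown alone leaves few offspring, weaken it to give about half the normal brood. Partial knockdown can produce enhancement even within one pathway, so interpret that cautiously.
3. Confirm equal knockdown in both backgrounds by qPCR or a tagged protein, since some mutations impair RNAi.
4. Repeat with null alleles, or conditional depletion if a null is sterile or lethal. Lack of enhancement is much stronger evidence with complete loss of function.

If the result holds, check whether both perturbations cause the same defect in sperm, oocytes or embryo survival. In worms, rescue by mating with wild-type males points to sperm. To order the genes, test whether activating one bypasses loss of the other, which would suggest it acts downstream.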